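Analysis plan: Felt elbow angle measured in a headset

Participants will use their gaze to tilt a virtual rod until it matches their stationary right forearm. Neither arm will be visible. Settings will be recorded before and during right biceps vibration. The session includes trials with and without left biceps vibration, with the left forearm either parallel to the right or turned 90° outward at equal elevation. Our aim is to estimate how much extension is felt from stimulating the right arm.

We will not pool all trials, because judging only the right forearm does not exclude input from the left. Vibrating a parallel left arm is expected to remove about 2–3° of illusion, whereas an outward-facing arm should have little influence.

The illusion will equal baseline minus vibrated rod angle above horizontal, and our primary estimate will use right-only trials. For each participant and posture, we will subtract the two-arm illusion from the right-only illusion, then compare these reductions between postures with a paired test. This will check an expectation that rests on limited work with physical pointers.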